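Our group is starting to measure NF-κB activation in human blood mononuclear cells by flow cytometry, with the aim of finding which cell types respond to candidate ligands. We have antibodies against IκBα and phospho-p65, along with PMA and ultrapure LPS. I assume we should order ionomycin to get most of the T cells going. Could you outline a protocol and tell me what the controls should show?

You can start without ionomycin. PMA alone should activate NF-κB in essentially all T cells and B cells. The familiar drug pairing comes from cytokine assays, whereas this early response can be driven by protein kinase C acting on IκB kinase. If you expect only partial T cell activation, you could accept a faulty run as normal.

1. For every donor, prepare vehicle, 50 nM PMA and 100 ng/mL ultrapure LPS tubes alongside your ligands.
2. Incubate for 30 minutes in a 37°C water bath.
3. Add ten volumes of fixative and hold at 37°C for 10 minutes.
4. Permeabilize with methanol-based buffer for 30 minutes on ice, then wash and block.
5. Stain for IκBα, phospho-p65 (S529 and S536 both work at this time), CD3, CD20 and HLA-DR. Approximate monocytes as HLA-DR-positive cells lacking CD3 and CD20. Validate any CD19 or CD14 substitutes first.
6. Compare each lineage with its own vehicle sample, looking for falling IκBα together with rising phospho-p65. Learn the shift sizes in a pilot, because fully responding populations can overlap vehicle.
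7. Check that PMA moves both lymphocyte populations as a whole, with no robust monocyte shift. LPS should move monocytes strongly and leave lymphocytes unchanged. If many T cells stay behind after PMA, examine the stock, temperature and fixation first.
8. Before calling a lineage unresponsive to a ligand, consider priming for 16 hours with 1,000 U/mL IFN-γ, which reveals T cell and monocyte responses to ADP-heptose, for example. Include a priming-only tube. Confirm monocyte responses by cytokine secretion, since IFN-γ itself raises their CD69.

These expectations rest on limited evidence from overnight-cultured cells at one dose and time, so verify them if you use fresh cells. Ionomycin might still add something, and monocytes may respond to PMA at other times or through other pathways.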